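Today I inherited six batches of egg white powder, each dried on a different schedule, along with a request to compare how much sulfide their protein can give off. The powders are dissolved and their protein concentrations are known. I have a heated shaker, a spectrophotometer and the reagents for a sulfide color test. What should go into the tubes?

My instinct is to add ascorbate as a reductant, but alkali releases sulfide unaided, and in NaOH at 80 °C ascorbate sharply lowers the yield. I will leave it out. Each 50 µL sample, holding 0.5 mg protein, gets 100 µL of 0.4 M trisodium phosphate (more reproducible than NaOH), 50 µL of 0.5 M SDS and 15 µL of 10% zinc acetate. Zinc must precede heating, or I lose most of the signal. I will shake the capped tubes for 45 minutes at 95 °C, then assay the washed pellets by methylene blue for alkali-labile sulfur.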